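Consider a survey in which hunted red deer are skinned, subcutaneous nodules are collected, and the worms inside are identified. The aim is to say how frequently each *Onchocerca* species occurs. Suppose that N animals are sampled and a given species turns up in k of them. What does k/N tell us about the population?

Most people would search the removed hides and read k/N as prevalence. Yet an infection is recorded only if a nodule is found on the surface searched. With true prevalence p and detection probability d, the expected value of k/N is p × d.

Skinning creates two surfaces. Let h be the probability of detecting an infection on the hide, and c the probability of detecting it only on the carcass. Searching hides gives p × h, while searching both gives p × (h + c).

These terms differ by species. *O. jakutensis* nodules go with the hide, and *O. flexuosa* nodules stay on the carcass, probably because they lie beneath the plane that tears. This is known from inspection of visibly infected red deer in Grisons, without the per-surface counts needed to put a value on h.

A near-zero hide result for *O. flexuosa* therefore cannot distinguish small p from small h, however large N becomes. Adding the carcass recovers c, leaving out infections that yield no nodule anywhere.

So search every deer's inner hide over the lower back and thighs, and its fascia from shoulder blades to sacrum and over the thighs. Count it in k when either surface yields the species, and report k/N as nodule-detected prevalence.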